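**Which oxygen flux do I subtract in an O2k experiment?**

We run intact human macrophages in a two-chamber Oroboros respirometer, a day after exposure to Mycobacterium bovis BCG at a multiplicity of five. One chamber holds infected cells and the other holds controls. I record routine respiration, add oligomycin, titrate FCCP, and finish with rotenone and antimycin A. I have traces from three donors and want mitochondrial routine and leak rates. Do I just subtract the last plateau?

That plateau comes from oxygen use outside the respiratory chain, recorded in cells that have just been uncoupled and then inhibited. With a heavy mycobacterial load, this sequence can stimulate extra consumption, probably an oxidative burst. The extra flux was absent during your routine and leak readings, so subtracting it exaggerates any suppression by infection. A plateau above routine gives negative answers, but positive answers can be biased too.

Measure the residual flux without the uncoupler:

1. Split one infected suspension between both chambers.
2. Run your protocol in one. In the other, match every FCCP addition with solvent, keeping everything else the same.
3. Express flux per million cells, and check that the chambers agree before the titration.
4. Take the solvent chamber's lowest stable flux after both inhibitors as R, averaging replicate runs.
5. Calculate routine minus R, and oligomycin flux minus R.

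Obtain a separate R for the controls. Support for this is narrow and comes from plate assays, so compare your chambers' final plateaus. If they coincide, your existing traces can be analyzed conventionally.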